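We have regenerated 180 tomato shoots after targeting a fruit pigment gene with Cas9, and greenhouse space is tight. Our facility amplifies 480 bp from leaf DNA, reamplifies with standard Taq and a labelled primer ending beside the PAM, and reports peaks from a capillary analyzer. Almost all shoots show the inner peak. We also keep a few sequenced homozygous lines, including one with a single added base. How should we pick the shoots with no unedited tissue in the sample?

An allele with a tiny indel can still be copied from a wild-type primer at 1.5 mM MgCl₂. Your analyzer detects that product too, so a peak's presence does not establish an unedited allele.

Recalibrate the inner reaction on your homozygous lines and unedited tomato in two ways. Try a temperature gradient covering 62–65 °C at 16–30 cycles in the existing mix. This can be sufficient in plants, but experience varies between laboratories, so verify it on the single-base line.

In parallel, try 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂ in otherwise magnesium-free buffer, with fixed template, 200 µM dNTPs and 40–45 cycles, annealing near or above Tm. Small steps matter because selectivity and total failure can lie about 0.1 mM apart. Choose a setting where unedited DNA gives a peak three times running and mutants give none.

Shoots can be chimeric, so measure sensitivity with mixtures, aiming for roughly 1% wild type. Repeat the screen under both original and selective conditions with controls. Sequence shoots that keep the outer product but lose the selective peak.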